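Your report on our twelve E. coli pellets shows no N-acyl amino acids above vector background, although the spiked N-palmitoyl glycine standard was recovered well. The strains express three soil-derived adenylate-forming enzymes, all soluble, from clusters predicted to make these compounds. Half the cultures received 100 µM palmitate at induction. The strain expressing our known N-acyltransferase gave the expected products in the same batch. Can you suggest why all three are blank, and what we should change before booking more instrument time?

The likeliest explanation is that the enzymes lack the right substrate or a partner in E. coli, so I would move the screen into lysate. The spike and positive strain show that extraction and detection work for these compounds. However, your N-acyltransferase presumably draws on cellular acyl thioesters, whereas adenylating enzymes need free acids, which are scarce.

I would consider these causes, in order:

- Palmitate may never have been available to the enzymes. FadD converts it to acyl-CoA during uptake, so blank fed cultures don't rule it out. Your enzymes may also prefer shorter, unsaturated, hydroxylated or already acylated chains. Feeding 50 to 100 µM acids to a fadD mutant is a less dependable fallback.
- The enzymes may perform only the activation step. Many load CoA or a carrier protein and leave amide formation to a transferase. Check the neighbouring genes and express each complete cluster, adding a phosphopantetheinyl transferase such as Sfp if there is a carrier protein.
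- The products may have fallen outside our analysis. Shorter or more polar ones can end up in the medium, and unusual head groups or a second acyl chain would escape a targeted list. Keep the supernatants next time, and send us predicted masses so that we can search any existing full-scan data first.

Incubate each lysate for an hour at 30°C and pH 8 with 5 mM ATP, 10 mM MgCl₂, amino acids at about 1 mM each and 10 mM fatty acid sonicated in Triton X-100 (0.05% final). These are starting conditions, best suited to GH3-like enzymes. Test palmitate separately from any predicted hydroxy acid, which can give much weaker signals.

To narrow the acids before booking, run a plate-reader hydroxamate assay on purified protein. Incubate each enzyme with small pools of C8 to C18 acids, 5 mM ATP, 10 mM MgCl₂ and about 150 mM neutralised hydroxylamine, then add acidic ferric chloride and read at 540 nm against no-acid and no-enzyme controls. A blank can miss slow enzymes.

Then send a small set of lysate reactions, with and without CoA, plus empty-vector and no-ATP controls, and flag the Triton for us. Acyl-CoA above vector background without appreciable amide would point to a missing transferase. If everything stays blank, move the whole clusters into a host closer to their source, such as Streptomyces or Pseudomonas putida.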